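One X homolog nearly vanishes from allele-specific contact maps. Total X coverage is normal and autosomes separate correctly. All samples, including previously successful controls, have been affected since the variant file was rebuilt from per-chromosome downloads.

The rebuilt file's X genotypes are the likely culprit. X downloads often differ from autosomal ones in ploidy, phasing or sample columns, so haploid calls or the wrong sample can leave both haplotypes looking alike. Alternatively, X variants may have been dropped through a missed file, a filter or an X versus chrX mismatch, with reads then defaulting to the reference homolog.

Use bcftools to count phased heterozygous X SNPs in the old and new files, and inspect a few known sites. Missing records point to the download, naming or filtering, while altered genotypes point to sample selection or ploidy. Check the genome build too.

Correct the X entries, regenerate any masked reference and index, and rerun one good control. Failing that, restore the old variant file. Your libraries shouldn't need repeating.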